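To find intestinal parasites in cats, laboratories extract DNA from faeces and amplify it. Magnetic-bead kits can let PCR inhibitors through, so infected cats test negative. Washing the faeces with chloroform and methanol beforehand reduces the problem.

Rapid Nanopore sequencing calls for a set mass of DNA, but pipetting more extract to reach it can give a poorer library. One kit's elution buffer reportedly inhibits the reaction, possibly through its azide, so users cap the volume.

In both, a supposedly purified sample seems to deliver something that hinders the next enzyme.

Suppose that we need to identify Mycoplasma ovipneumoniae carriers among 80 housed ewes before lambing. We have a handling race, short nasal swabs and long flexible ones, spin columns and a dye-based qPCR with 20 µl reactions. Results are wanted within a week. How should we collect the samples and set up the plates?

Here too, an enzyme receives whatever survives extraction. Nasal mucus and debris correspond to the faeces, and the column to the beads, so expect false negatives. As with the library, less extract can work better. Tenfold dilution of sheep nasal extracts can find several times more positives, although it can still leave most carriers undetected.

1. Swab the nasopharynx, which yields more target, less background DNA and less inhibition. Pass the long swab ventromedially, judging depth by the distance to the inner corner of the eye.
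2. Run every extract neat and at 1:10.
3. Accept either well if the melt peak is correct.
4. Subtract neat Cq from diluted Cq. Treat values clearly below 3.3, and dilution-only positives, as evidence of inhibition.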